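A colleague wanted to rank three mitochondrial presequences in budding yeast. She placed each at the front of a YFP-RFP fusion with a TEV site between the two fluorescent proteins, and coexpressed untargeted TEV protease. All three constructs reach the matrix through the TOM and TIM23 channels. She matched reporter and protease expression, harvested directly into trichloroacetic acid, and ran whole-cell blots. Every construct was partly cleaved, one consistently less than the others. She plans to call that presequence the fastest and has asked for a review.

The natural first move is to quantify the bands and treat the cleaved fraction as k_cut/(k_cut + k_import), and here that is sound. It requires only that the race ends once the reporter is inside.

That requirement can fail in peroxisomes, which accept folded proteins along with their binding partners. TEV protease probably enters on its substrate and keeps cutting, so tags of very different speeds can give matching blots. One must then image where the fragment severed from the tag ends up.

Her constructs, however, pass through TOM and TIM23, which thread cargo as an unfolded chain. A bound protease would be left behind, and it has no presequence of its own. Imported reporter should therefore be protected, while the acid harvest prevents cutting in the extract.

She should go ahead. For each lane, she can divide intact by cleaved signal to estimate k_import/k_cut, assuming the two species are similarly stable, and compare that ratio across replicates. With protease levels matched, the least cleaved construct has the fastest presequence.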